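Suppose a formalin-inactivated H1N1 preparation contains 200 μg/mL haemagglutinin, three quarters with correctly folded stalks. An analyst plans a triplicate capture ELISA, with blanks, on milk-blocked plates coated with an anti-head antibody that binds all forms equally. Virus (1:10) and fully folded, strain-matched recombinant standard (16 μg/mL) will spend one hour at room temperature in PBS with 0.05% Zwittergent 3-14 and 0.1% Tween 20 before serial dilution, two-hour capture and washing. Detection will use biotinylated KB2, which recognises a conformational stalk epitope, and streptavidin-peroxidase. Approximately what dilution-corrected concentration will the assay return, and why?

Your preparation contains 150 μg/mL of folded HA, so the 1:10 dilution holds 15 μg/mL, close to the standard.

One concern is that detergent could disturb the KB2 epitope. However, these mild detergents mainly dissolve membranes, and HA remains antigenic in the 1% Zwittergent used for potency testing. An hour in one twentieth of that, at neutral pH and room temperature, is unlikely to unfold the stalk, and any loss shared with the standard would cancel. Incomplete release from formalin-treated virions could also lower recovery, but detergent greatly exceeds viral lipid after dilution, so a large loss would require heavy cross-linking.

Misfolded HA also competes for the capture antibody. In dilute wells, spare sites make this negligible, and signal follows folded HA concentration. At saturation, misfolded HA occupies a quarter of the sites, so the sample should plateau at roughly 75% of the standard's signal.

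Expect about 150 μg/mL, because both forms are captured but KB2 detects only the folded three quarters. Read this from the dilute, proportional part of the standard curve. Comparing EC50s fitted to separate plateaus would normalise away the folding difference and give nearer the total of 200 μg/mL.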